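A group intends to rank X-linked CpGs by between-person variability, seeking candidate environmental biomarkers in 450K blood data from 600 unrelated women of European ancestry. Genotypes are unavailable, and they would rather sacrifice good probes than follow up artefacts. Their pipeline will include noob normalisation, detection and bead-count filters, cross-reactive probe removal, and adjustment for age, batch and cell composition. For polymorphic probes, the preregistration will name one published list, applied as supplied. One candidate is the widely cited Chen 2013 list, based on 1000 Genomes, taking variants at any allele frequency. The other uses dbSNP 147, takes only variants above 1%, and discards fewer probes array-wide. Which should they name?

An exclusion list records the probes that overlapped variants in whichever files its compilers processed. The group wants absence from that list to mean that an X-linked probe is unlikely to vary for genetic reasons in these women. That requires the source to represent European variation, to reach low enough allele frequencies, and to have been applied to the X chromosome. The rest of the pipeline offers little backup, because a polymorphic CpG can give a bright, uniquely mapped signal unrelated to age, batch or cell composition.

Ancestry is a minor worry, since both sources include Europeans. The frequency threshold favours Chen. A variant at 0.5% would have about six carriers among 600 women, enough to inflate the variance of an otherwise stable probe, and the group is content to lose good probes in exchange for removing it. The newer database may contain additional variants, but its 1% cutoff deliberately lets such cases through.

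Yet the impression that Chen is stricter comes from its threshold and its array-wide total, and neither establishes what it removes on X. That chromosome carries only about 2% of the probes, so a list could omit it entirely and still be much the longer. Sex chromosomes are often called and distributed separately because their ploidy differs between the sexes, which makes omission a realistic risk. The description does not establish X coverage for either file. If it were missing, the filter would run without complaint and leave common polymorphisms, with their widely separated genotype clusters, at the top of the ranking. Without genotypes, those would be harder to expose afterwards.

Before preregistering, the group should match both files, as supplied, to the 450K manifest and count the X-linked probes flagged as polymorphic, which takes minutes and needs no study data. If Chen flags X probes at a rate broadly comparable to the autosomes and remains the stricter there, they should name it. If its X entries are absent or sparse, they should name the dbSNP 147 list, provided the same count shows that it covers X.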